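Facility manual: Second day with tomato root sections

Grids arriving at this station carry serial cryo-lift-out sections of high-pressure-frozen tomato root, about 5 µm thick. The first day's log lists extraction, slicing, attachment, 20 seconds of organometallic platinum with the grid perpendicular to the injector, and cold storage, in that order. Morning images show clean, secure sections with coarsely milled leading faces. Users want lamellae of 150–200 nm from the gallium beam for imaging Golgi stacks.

1. Polish the leading faces as usual, since smooth faces take a continuous coating. Use a cleaning cross-section at 30 kV, 1 nA and about 4 µm depth, with the grid perpendicular to the beam. Polishing tends to leave grooves when the beam enters a bare, freshly cut top. These tops were coated after slicing, so they need nothing extra.
2. Inspect each face, because grooves would carry into the coating. If any appear, see whether the top layer has worn through.
3. Deposit platinum on the faces for about 60 seconds at a 10° milling angle, to shield them during thinning.
4. Step down to 2 µm at 1 nA, 1.4 µm at 0.5 nA, 800 nm at 0.3 nA and 500 nm at 0.1 nA. Finish at 50 pA, overtilting 0.4–0.8° to avoid a thick rear.
5. Confirm an intact platinum band and little streaking on your first lamella by cryo-TEM. Labs have had mixed success with this preparation, and its support is qualitative.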